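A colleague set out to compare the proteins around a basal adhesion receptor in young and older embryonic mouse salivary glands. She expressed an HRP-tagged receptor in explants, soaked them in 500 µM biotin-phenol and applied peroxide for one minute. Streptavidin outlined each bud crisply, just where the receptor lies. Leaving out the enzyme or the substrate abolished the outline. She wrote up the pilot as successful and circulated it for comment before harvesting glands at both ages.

The pilot does not yet demonstrate proximity. Under these conditions, basement membrane can collect most of the biotin even when HRP is micrometres away, probably because surplus radicals move beyond saturated local targets. A basal receptor will appear correctly labelled either way. The omission controls cannot separate the possibilities, because both need enzyme and substrate.

The priority is to add a bait far from the matrix, such as an apical HRP fusion, and reduce the reaction until its label stays with it.

1. Stain each bait alongside biotin, image through the bud and record how far apart their maxima lie. If apical signal is weak, examine the bud's rim before trying to improve reagent access.
2. Compare 500, 50, 40, 20 and 10 µM biotin-phenol. Use a 30-minute soak and one minute of 1 mM peroxide throughout. Include the lowest doses, as matrix labelling can survive a tenfold cut.
3. Alternatively, stop the reaction at 15 seconds.
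4. Compute R = (bait-domain intensity − background) / (matrix intensity − background) cell by cell. Select for high R, matching maxima and consistently visible signal. The ratio is most informative for the apical bait, whose domain is clearly separate from matrix.
5. Digest some fixed, labelled explants in 0.05% collagenase for 30 minutes. Loss of the distant outline identifies matrix as the sink. Then increase laser power, since local label may be dimmer by an order of magnitude or more.
6. Optimise each preparation and compartment separately. Here that includes both ages, because a dose suited to a small gland may not suit a larger one.

The proposed concentrations are only a first guess for salivary glands. They rest on a little imaging in fly ovaries, with an inferred mechanism and no proteomic confirmation. The harvest should wait until images of both ages support the final settings.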